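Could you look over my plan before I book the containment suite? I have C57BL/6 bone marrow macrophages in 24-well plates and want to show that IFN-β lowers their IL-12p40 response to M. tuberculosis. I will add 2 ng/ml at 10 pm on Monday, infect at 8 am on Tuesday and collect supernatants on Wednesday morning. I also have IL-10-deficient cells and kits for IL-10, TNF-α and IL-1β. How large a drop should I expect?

With that schedule, expect a rise. Your cells get IFN-β 10 h before the bacteria, and a lead of 8–12 h tends to increase IL-12p40 and, more weakly, TNF-α. The suppression you want occurs with addition 0–2 h before infection. With simultaneous addition, expect to lose roughly two thirds of the p40.

Your IL-10 assay would not warn you, because IL-10 goes up on either schedule. I would rearrange the work as follows.

1. Dose separate wells at 8 pm, midnight, 4 am, 6 am and 8 am, each with a vehicle partner. If night access is difficult, begin with 8 pm and 8 am, which test the two directions but cannot locate the switch.
2. Infect everything at 8 am on Tuesday and harvest at 8 am on Wednesday. Handle medium changes identically. Washing IFN-β out of only the overnight wells would change both when exposure starts and whether it continues.
3. Divide each treated concentration by that of its infected vehicle partner. Repeat with independent macrophage preparations to estimate the effect and where the ratio passes through one.
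4. Run all four kits. IL-10 should rise most with the latest additions, and IL-1β suppression should weaken with the earliest without becoming enhancement.
5. Claim a reversal only if the 8 am addition suppresses p40 in the same run.
6. Put the IL-10-deficient cells through the same schedule. They start from a higher p40 level, so compare proportional changes within each genotype. Expect much of the simultaneous suppression to disappear.

The enhancement has little replication behind it and no proven mechanism, so treat your series as a check that it holds with your strain. Report it as p40, since IL-12p70 may remain barely detectable. If you later add interferon receptor knockouts, make a separate prediction for them, because without IFN-γ they generally make less p40 than wild-type cells.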